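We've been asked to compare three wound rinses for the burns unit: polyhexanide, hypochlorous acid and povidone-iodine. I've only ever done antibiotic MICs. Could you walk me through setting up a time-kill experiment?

Use a quantitative suspension test based on EN 13727. Unlike with MICs, you must stop the antiseptic at each time point, so validate neutralisation first.

1. Try polysorbate 80 (30 g/L), saponin (30 g/L) and lecithin (3 g/L) for polyhexanide, and sodium thiosulfate (3 to 5 g/L) for the others. Neutralised product and neutraliser alone should each recover at least half of a small inoculum.
2. Suspend overnight agar cultures of S. aureus ATCC 6538 and P. aeruginosa ATCC 15442 at 1.5 to 5 x 10^8 CFU/mL, separately in standard diluent and in broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2).
3. Mix 1 mL broth suspension with 1 mL of 3 g/L bovine albumin, wait two minutes, then add 8 mL undiluted rinse at 20 °C. The peptides mimic exudate's chlorine demand. Alongside, test the diluent suspension with the standard final loads: 0.3 g/L albumin, which can flatter hypochlorous acid, and 3 g/L plus 3 mL/L sheep erythrocytes, which can understate its activity. Water replaces rinse in the controls.
4. At 1, 5, 15 and 30 minutes, transfer 1 mL into 9 mL neutraliser and leave for five minutes.
5. Plate 1 mL of this and its tenfold dilutions in duplicate using tryptone soya agar. Count after 24 and 48 hours at 37 °C.
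6. Subtract log survivors from the log control count and plot against time, using three independent runs. Report blank plates as below the detection limit.

Stagger tubes to keep the timing manageable, and open fresh hypochlorous acid because it decays. Once this works, add burns unit isolates. The broth load only approximates acute exudate, so check the ranking with diluent suspensions, replacing albumin with pooled, sterile-filtered burn exudate or, failing that, serum.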